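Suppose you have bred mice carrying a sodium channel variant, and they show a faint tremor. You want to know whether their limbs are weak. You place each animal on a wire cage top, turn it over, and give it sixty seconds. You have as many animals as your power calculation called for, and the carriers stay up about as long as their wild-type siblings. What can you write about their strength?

Those seconds accumulate whenever a mouse stays attached, however it manages. Healthy animals roam, while weak ones may park, hook their hind feet and anchor their tails. A large deficit therefore remains plausible, whatever your power. So film them and score those behaviors. Then time them on one 3 mm rod over padding, where they must hoist their hindquarters and travel. Reaching an end post counts as success. Expect impaired mice to dangle and drop, though coordination matters too. This experience comes from a single line, so check your own videos.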